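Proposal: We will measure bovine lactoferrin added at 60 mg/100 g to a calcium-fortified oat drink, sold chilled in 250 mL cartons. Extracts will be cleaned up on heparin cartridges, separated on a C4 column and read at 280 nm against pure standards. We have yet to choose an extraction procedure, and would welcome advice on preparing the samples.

Review: Your samples must pass through two steps that the standards skip, release from the food and capture on a cartridge. Whatever a food holds back at either step is reported as though it had never been there. Lactoferrin may cling to oat components, and calcium inhibits its binding to heparin, so I suspect that a correctly dosed drink could look underdosed.

Let spike recovery choose the procedure. Begin with two extractions in warm 0.2 M phosphate at pH 8. Plain phosphate often serves well for dairy foods, although labs disagree widely on partially hydrolysed formula, for untested reasons. Spike the drink at levels bracketing 60 mg/100 g, subtract the unspiked result, and divide by the amount added.

If less than about 90% comes back, try phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Make it fresh and adjust it to pH 6.0 last, since recovery with this mixture declines towards pH 8. Heparin binding tolerates that much urea, and the additives work best together. At your low content, consider two or three pooled extractions even with them. The recipe rests on one lab's dairy work, so repeat the spikes in the oat drink before adopting it.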